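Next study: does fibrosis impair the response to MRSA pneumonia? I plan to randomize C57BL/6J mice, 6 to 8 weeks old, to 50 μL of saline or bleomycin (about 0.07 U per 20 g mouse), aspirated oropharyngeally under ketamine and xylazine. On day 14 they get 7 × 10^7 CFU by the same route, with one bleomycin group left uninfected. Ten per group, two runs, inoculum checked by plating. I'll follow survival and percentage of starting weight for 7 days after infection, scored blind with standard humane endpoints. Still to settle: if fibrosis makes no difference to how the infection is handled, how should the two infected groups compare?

Let's draw the weight curves up to day 14. Our dose is about 3.5 U/kg, which is substantial by this route. Saline mice will have grown, while bleomycin mice may have lost roughly 10 to 20%, with incomplete recovery and possibly some deaths.

Now we give both groups an identical infection costing, say, 10 to 15% of body weight. With a 20% humane limit, controls recover, while mice already down 10% cross it. Resetting the baseline on day 14 tidies the graph but doesn't restore their reserves. Their damaged lungs also leave less margin for another anaesthetic, aspiration and pneumonia.

Our uninfected bleomycin group shows what bleomycin does alone, but we can't simply subtract it, because two individually survivable insults can together cross a threshold.

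So even with identical handling of the bacteria, we should expect the infected bleomycin group to have lower weights and probably worse survival. That would show greater vulnerability without establishing impaired defence. To test defence, we add lung and spleen CFU at about 24 and 48 hours, before deaths select the survivors, and these should match if clearance is unaffected. We should also report weights from both baselines, mock-infect the bleomycin controls and add uninfected saline mice. A weight-matched infected group would help isolate the contribution of wasting.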